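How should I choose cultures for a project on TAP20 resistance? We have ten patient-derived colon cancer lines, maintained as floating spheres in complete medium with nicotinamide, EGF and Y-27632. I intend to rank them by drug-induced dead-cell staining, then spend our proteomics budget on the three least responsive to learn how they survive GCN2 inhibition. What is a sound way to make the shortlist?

Test every line grown both with and without Y-27632 before ranking anything. TAP20 kills core cells in this kind of sphere without added starvation, and growing the spheres with Y-27632 makes that killing disappear. You could spend the budget studying survival that depends on a supplement. Few cultures underlie this finding and labs report differing results, so establish it for your lines.

1. Seed 3,000 cells per well into 96-well ultra-low-attachment plates in each medium, and let spheres form for three days.
2. Treat each set with vehicle or 5 µM TAP20 for 72 hours, keeping nutrients unchanged.
3. Stain live and dead cells. Compare treated cores with vehicle cores from the same medium.
4. Compare viability, growth and compaction between vehicles. Removing Y-27632 can stall growth, which can also obscure a response. For lines that need it after dissociation, washout before dosing is worth trying, but may not bring killing back.
5. If a line is negative both ways, confirm in monolayers that TAP20 blocks starvation-induced ATF4, and check TP53. This killing requires functional TP53 in colon cancer cell lines, although its predictive value in patient spheres isn't established. Include wild-type HCT116 or LoVo spheroids without Y-27632 as a responsive control.
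6. Don't break ties by restricting glutamine. Labs disagree on whether GCN2 inhibition kills or protects starved cells, even HCT116. If you explore it, include a starved vehicle, watch for both outcomes, and confirm by knockdown before attributing death to GCN2.

Lines killed only without Y-27632 should have both results reported and stay off your shortlist. Lines killed similarly in both are responders and can keep their medium. Lines that are negative with it, but untested, dying or stalled without it, are undetermined.

Choose only among lines negative in both media with working controls, describing them as showing no killing at this dose and time, even if that leaves fewer than three.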